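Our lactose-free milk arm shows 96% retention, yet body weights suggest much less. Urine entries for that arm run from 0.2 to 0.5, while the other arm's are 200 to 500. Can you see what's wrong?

It looks like a unit mismatch. The lactose-free arm's urine was almost certainly entered in litres or kilograms, and the other arm's in millilitres or grams. Values of 0.2 to 0.5 L are exactly 200 to 500 mL, so a formula expecting millilitres would subtract almost nothing and make retention look nearly perfect.

Confirm the units against the original collection sheets or the balance setting. Then keep the raw column, multiply the affected entries by 1,000 in a new one, and recalculate retention as intake minus cumulative urine, divided by intake. For example, someone who drank 2,000 mL and passed four collections of 0.35 L retained 30% (600 mL), although the uncorrected sheet would show 99.9%.

That example also shows why I'd check a little further, because a thousandfold error in every entry should give nearly 100%, rather than 96%. A few entries may already be in millilitres, or the formula may subtract another loss or use the drink's water content in only one place. Sort the column to spot mixed units before converting, and work through one participant by hand, checking the intake units and cell ranges as you go.

The corrected figures should then agree with the scales. Mass change from just before drinking to the final weighing should roughly equal the mass consumed minus urine, less about 30 to 50 g per hour for breathing and skin losses at rest. If a gap of several hundred grams remains, look for a missed void, stool loss, continued sweating or unfinished drink, and check that everyone was weighed after voiding in the same dry clothing.

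You shouldn't need to repeat any trials if the source records confirm the units, but do log the correction and rerun the comparison between arms. For the next batch, record all urine in grams and have the sheet flag any nonzero entry below 10.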